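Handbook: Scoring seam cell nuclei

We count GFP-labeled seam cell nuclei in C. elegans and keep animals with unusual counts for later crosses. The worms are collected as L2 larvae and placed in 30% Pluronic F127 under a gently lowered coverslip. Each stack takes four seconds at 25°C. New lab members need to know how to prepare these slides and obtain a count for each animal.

Use the ordinary gel mount. F127 alone fails when the animals are adults, which crawl some 120 µm in five seconds and still move about 24 µm with 40 µm spacers. Holding adults to 1–2 µm requires 30 µm spacers that flatten them to half their width or a little less, which they tolerate briefly. These animals are larvae, and the gel itself holds them.

1. Dissolve F127 at 30% w/v in cold water and store it at 4°C to keep it liquid. Leave out beads, since no compression is needed.
2. Transfer about ten larvae into 10 µL of buffer, then put F127 around the drop and on the coverslip.
3. Lower the coverslip within two minutes, because warming sets the gel. Flatten the gel gently and leave it at room temperature.
4. Watch a brief time-lapse to confirm stillness, as F127 mounts do not perform equally well in every lab.
5. Acquire stacks and count nuclei as usual, aiming to finish within ten minutes to limit stress.
6. Lift the coverslip and add buffer, which dissolves the gel so you can pipette the larvae onto plates.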